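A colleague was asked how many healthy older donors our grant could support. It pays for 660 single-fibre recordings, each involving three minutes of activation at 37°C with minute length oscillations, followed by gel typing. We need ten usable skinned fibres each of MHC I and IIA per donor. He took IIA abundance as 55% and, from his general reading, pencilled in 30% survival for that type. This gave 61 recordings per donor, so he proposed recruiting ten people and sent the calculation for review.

The grant can support about twice that many donors. The error lies in the survival figure, which treats heat fragility as a fixed property of fast fibres when it appears to depend on the procedure.

The methods should specify glutaraldehyde fixation of both ends, clips placed on the fixed regions, one preliminary maximal activation at 15°C and oscillations of 0.05% of fibre length. Solutions should contain an ATP-regenerating system and dithiothreitol. Under those conditions, expect roughly 95% of both types to be usable, and budget conservatively for 88%.

Recordings per donor equal the target divided by the product of survival and abundance. MHC IIA requires 10/(0.88 × 0.55), or 21. MHC I, at about 35% abundance, requires 10/(0.88 × 0.35), or 33. Slow fibres therefore set the workload, and 660/33 allows 20 donors without lowering the temperature.

These survival expectations come from a single experienced laboratory and may omit preparation breakages. He should type every fibre from the first donors, count those that fit poorly or lose over 10% of their tension, and revise the forecast accordingly.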